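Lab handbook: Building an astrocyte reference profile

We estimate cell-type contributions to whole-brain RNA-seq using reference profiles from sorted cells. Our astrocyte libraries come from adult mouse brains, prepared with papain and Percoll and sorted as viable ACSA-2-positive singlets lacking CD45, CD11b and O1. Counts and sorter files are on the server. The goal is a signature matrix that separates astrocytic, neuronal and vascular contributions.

1. Reopen the sorter files and split ACSA-2-positive events into high and intermediate gates, guided by their different forward and side scatter. Intermediate events carry both neuronal and endothelial RNA despite our exclusions. Although most adult neurons die during preparation, fragments lacking nuclei can still score as viable.
2. Divide intermediate events by all collected events for each library. Plot this fraction against log2 transcripts per million for Snap25, Syt1, Pecam1 and Tie1. Rising values suggest carryover, although uniformly contaminated libraries may show no trend.
3. Replace affected libraries with ACSA-2-high-only sorts, retaining every exclusion. This step matters most, because a mixed reference can make the model credit neuronal and vascular RNA to astrocytes.
4. Before sequencing replacements, compare high-only, high-plus-intermediate and unsorted material by qPCR. Evidence for the gate rests on limited markers and supplies no standard correction factor.
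5. Build the matrix once Aldh1l1 and Aqp4 are strong and both contaminant panels are very low. Record the gate, since truly dim astrocytes may be underrepresented.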